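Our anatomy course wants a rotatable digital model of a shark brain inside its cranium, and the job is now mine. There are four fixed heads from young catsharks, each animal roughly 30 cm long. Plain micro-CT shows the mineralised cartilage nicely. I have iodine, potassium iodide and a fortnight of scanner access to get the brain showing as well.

The eyes need attention first. Once loaded with iodine, the lenses will be dense enough to harden the beam, throwing streaks and dark bands over tissue I have to outline. Nothing in the plain scans would warn me.

So both lenses come out before the bath. With the head kept wet, I will make a short cut where cornea joins sclera, sever the suspensory ligament and accommodatory muscle, and ease the lens free. Leaving each eye cup seated avoids disturbing the optic nerve and brain.

The cranium can remain whole, because stain gets in through the skin, nostrils, mouth and neck. I will stir each head at room temperature in 300 mL of aqueous 1% iodine and 2% potassium iodide (w/v), renewed every second day. Ten days is my starting estimate.

Support for the lens effect is only preliminary, so I will scan one head at every renewal, watching the orbits as well as penetration. The model's caption should mention that unbuffered stain can shrink widths by around 15%.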